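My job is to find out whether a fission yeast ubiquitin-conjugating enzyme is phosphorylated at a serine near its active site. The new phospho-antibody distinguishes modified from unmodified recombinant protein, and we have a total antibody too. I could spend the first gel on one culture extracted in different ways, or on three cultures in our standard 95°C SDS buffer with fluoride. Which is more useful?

Most people would question a new antibody, but this one already tells the two forms apart. My concern is that replicates sharing one treatment also share whatever it conceals. They can agree perfectly and all be wrong.

Three hot extracts might thus convince me that a modified serine is bare. In budding yeast Cdc34, heating cells in SDS can wipe out the phosphoserine 97 band, even with inhibitors, while sparing the total signal. That is unexplained, and most phosphoserines tolerate brief boiling, so for my enzyme it is only a suspicion.

I'll test it with the single culture. One frozen pellet gets hot SDS. Its twin gets three one-minute rounds with glass beads in cold 1% Triton buffer with 50 mM NaF, 5 mM EDTA and protease inhibitors, and no heating afterwards. I'll compare phospho-to-total ratios at 50 µg per lane, then run the replicates with beads if they do better, or with hot SDS if its band is at least as good.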